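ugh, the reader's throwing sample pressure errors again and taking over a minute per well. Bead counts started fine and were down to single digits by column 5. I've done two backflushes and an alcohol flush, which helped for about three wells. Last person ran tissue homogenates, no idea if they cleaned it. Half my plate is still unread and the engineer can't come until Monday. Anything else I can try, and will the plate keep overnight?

Your best bet is a partly clogged sample probe, plausibly from those homogenates, and yes, the plate should keep overnight. Seal it, wrap it in foil and put it at 4°C now. If the beads are still in detection reagent, wash them into assay buffer first.

Then try these in order:

- Remove the probe as the manual describes, sonicate the tip in water for two to five minutes, and syringe water through from the tip end. Flushing alone often just shifts debris. Fit a spare if you have one.
- Refit it and reset the probe height, since sitting too low also restricts flow.
- Run the cleaning routine with 0.1 M sodium hydroxide or 10 to 20% household bleach, as your manual allows, followed by several water washes. Alcohol removes protein poorly.
- Check the sheath level, cap and fittings, then prime to clear air.

Test with several wells of spare beads in buffer before risking samples. If those read normally but your wells clog it again, the debris is in your plate, so wash and resuspend it. If clean beads still fail, the blockage is probably deeper, so stop and borrow a compatible reader.

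Before reading, bring the plate to room temperature and shake it for five minutes. Reread the standards and controls if possible, as signal can drift, and repeat wells with fewer than about 35 beads per region.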